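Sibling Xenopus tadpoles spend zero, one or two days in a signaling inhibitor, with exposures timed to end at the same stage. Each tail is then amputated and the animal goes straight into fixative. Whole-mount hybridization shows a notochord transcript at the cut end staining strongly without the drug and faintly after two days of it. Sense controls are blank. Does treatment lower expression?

Every animal was fixed with its notochord newly opened. Start from the fact that color depends on both transcript content and reagent entry. A difference in color can then be assigned to content only when entry is comparable. That condition fails if some stumps have had a day to heal, because epithelium seals them, and the protocol must then be tuned on those stumps. Here the days elapsed before cutting, so no group healed. It follows that routine processing with equal development is appropriate, and the fainter stain supports reduced expression.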